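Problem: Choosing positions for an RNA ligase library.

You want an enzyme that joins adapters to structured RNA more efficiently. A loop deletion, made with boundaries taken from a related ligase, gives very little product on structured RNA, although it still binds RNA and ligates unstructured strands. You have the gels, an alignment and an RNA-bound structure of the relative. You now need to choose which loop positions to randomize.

A library spread across the loop could spend the whole screen on dispensable residues. Borrowed boundaries can include an ordered hinge residue that positions the RNA, and its loss alone may explain your gels. Normal binding does not exclude this. Neither does activity on easy substrates, since one contact may matter mainly on difficult ones.

Locate the defect before ordering the library.

1. Map both endpoints onto the structure and mark nearby RNA contacts.
2. Delete only the variable interior, keeping every marked residue.
3. Restore just the suspect residue to your original deletion. If none stands out, shorten that deletion from each end separately.
4. Replace each suspect with alanine in the intact ligase.
5. On structured RNA, find how much of each enzyme matches wild-type conversion, covering a thousandfold range.

If the constructs from steps 2 and 3 are active and the point mutant is impaired, the hinge explains the defect, and your deletion gives no reason to target the interior. If the interior deletion folds but remains weak, go ahead, varying conserved positions together because they can be redundant.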